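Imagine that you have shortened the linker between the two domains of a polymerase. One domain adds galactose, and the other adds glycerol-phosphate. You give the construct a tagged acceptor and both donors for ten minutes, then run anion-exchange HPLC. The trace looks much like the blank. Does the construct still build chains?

You cannot tell yet. You expect extra charge to mean later elution, but the sugar matters too. Each galactose takes a short chain a step earlier, and each glycerol-phosphate takes it a step later. After five full repeats, it may be almost back where it began.

So put the reaction on a gel. Quench it, add one volume of 2 M sucrose, and run it through 25% polyacrylamide. Beside it, load plain acceptor, a wild-type reaction, single-donor reactions, and blanks without enzyme or acceptor. Include a known short product to show that your gel can separate it. Image the tag, then stain with Alcian blue and silver, remembering that very short chains may stain poorly. You are looking for a ladder or smear that needs acceptor and differs from both the starting band and a single transfer.

When is the column useful? Use it with one donor, where nothing cancels, or once chains have grown longer. We know this from one enzyme family and column type, so test other systems with standards.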